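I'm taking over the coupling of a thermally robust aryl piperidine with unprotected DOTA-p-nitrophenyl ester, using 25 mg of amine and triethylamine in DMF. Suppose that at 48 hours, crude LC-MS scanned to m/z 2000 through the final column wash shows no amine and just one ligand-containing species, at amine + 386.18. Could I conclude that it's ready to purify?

I'm wary of calling a reaction complete when the reagent has unprotected groups to spare, since consumed material can be spread over several derivatives. With this ester, the conjugate sometimes bears one to three additional p-nitrophenyl groups, for reasons not established. Those need about 3 hours at 70 °C to become product, or HPLC discards them.

But that loss requires the adducts to be in the flask. They would appear as later peaks, heavier in steps of 121.02, well inside my scan and gradient. A single ligand-containing species means that this batch has nothing to recover.

So yes, I could. I'd skip heating, remove the solvent, run the C18 purification with 0.1% TFA, and freeze-dry the fractions that are at least 95% pure.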